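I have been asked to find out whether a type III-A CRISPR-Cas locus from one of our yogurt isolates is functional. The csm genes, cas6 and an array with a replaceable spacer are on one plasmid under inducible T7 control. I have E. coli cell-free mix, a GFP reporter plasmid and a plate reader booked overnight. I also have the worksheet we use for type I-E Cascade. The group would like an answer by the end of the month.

My most important decision is when the reporter goes in. Our Cascade worksheet expresses the effector for a few hours first, which strengthens Cascade repression. That same head start can erase repression by an active Csm complex, so copying it could make me write off a working locus. I will add all plasmids together.

Next comes target position, since a working complex may show nothing at a late site.

1. I will design several guides complementary to the early part of the GFP transcript. I will avoid anti-tags, the target flanks that pair with the crRNA's repeat-derived tag and prevent Cas10 activation.
2. I will include a nontargeting guide as my baseline and a template-strand guide to check RNA specificity.
3. At time zero, I will combine the mix with 1 nM Csm plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG.
4. I will split each 12 µL reaction into two 5 µL wells and start reading at once, continuing for 16 hours at 29°C.
5. With mix alone as the blank, I will calculate endpoint relative expression as (targeting − blank)/(nontargeting − blank). The template-strand value should stay near one.
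6. I will compare conditions across three independent experiments with Welch's t-test.

If nothing represses, I will call the result inconclusive and try other early targets. I could also express a mature crRNA to bypass Cas6, although the benefit is unproven.

The timing and target preferences rest on little evidence, and the cause of the timing effect is unknown. Before adopting any head start, I would run a working guide on both schedules, each against its own nontargeting control.

If I do see repression, I will report activity in extract. It will not distinguish RNA cleavage from Cas10 DNA cleavage or establish activity in the isolate itself.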